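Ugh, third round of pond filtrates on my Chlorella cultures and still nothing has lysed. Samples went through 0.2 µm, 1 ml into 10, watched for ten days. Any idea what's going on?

My best bet is the filter. Chloroviruses are about 190 nm across, so a 0.2 µm membrane can remove most of them. Switch to 0.45 µm, preferably low-binding PES, and let muddy samples settle or spin them gently first so that it doesn't clog.

The next suspect is your strain, and it's worth checking today. The well-known chloroviruses infect algae originally isolated as symbionts, such as Chlorella variabilis NC64A or Syngen 2-3, and don't lyse ordinary free-living C. vulgaris or C. sorokiniana. If you have one of those, changing filters probably won't help, so get a known host as well.

There may also be too few viruses in 1 ml, as numbers vary enormously with site and season. Sample several ponds, including water around submerged plants, and enrich by adding 50 to 100 ml of filtrate to an equal volume of host in double-strength medium. Use pale green, actively growing cells at about 10^6 per ml, near 25 °C in the light, with an uninoculated control. After a week, filter again and pass 1 ml into fresh culture even if nothing has cleared, since surviving cells can hide an infection. Your ten days is long enough.

The quickest way to separate these is to get PBCV-1 and its host NC64A. Titre the virus unfiltered and after each filter to see your losses, and try it on your own strain. Then run the same pond filtrates on both algae. Lysis of NC64A alone points to your host, while nothing on either, with PBCV-1 working, points to the samples.

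If liquid cultures stay green, try plaque assays, which can reveal a single infectious particle. Mix up to 1 ml of filtrate or enrichment with about 10^8 cells in soft agar, pour over modified Bold's basal agar and check over a week. Failing that, concentrate a few litres by ultrafiltration, or resample in late spring or autumn.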